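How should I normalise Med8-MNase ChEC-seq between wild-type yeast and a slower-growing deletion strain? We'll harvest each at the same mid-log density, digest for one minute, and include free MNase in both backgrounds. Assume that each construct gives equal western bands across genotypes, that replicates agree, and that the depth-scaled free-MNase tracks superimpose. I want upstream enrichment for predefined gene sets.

Most people would worry about catching the slower strain in a different growth phase, but harvesting both at mid-log covers that.

The subtler question is whether your control responds to the deletion. A mutation can boost free MNase's expression and cleavage, and the swollen denominator then reads as lost binding. That is when people switch to transcription end sites within each library. For this to happen, though, the control must actually differ between strains. Your protein levels match and your control tracks coincide, which are the conditions under which ordinary normalisation works.

Scale to counts per million, sum the 500 bp upstream of each start site, and divide fusion by genotype-matched free MNase. Then compare the log2 ratios between strains across your gene sets.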